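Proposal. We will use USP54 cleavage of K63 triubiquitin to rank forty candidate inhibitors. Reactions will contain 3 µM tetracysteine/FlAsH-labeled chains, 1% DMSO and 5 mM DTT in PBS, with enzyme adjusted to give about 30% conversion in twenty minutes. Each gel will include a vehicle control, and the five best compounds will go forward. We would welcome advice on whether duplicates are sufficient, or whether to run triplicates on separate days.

Review. The number of replicates depends on the scatter of the final assay, and I don't think you have that assay yet. Your baseline is assumed to represent undisturbed enzyme, although it includes a reactive detection reagent. If a readout itself depresses activity, every repeat inherits the bias, and adjusting the catalyst to reach a target conversion makes it invisible.

FlAsH impairs USP54, so even your vehicle lanes would be inhibited. The cause may be arsenic binding to the enzyme's cysteines, but that is speculative. You would use more enzyme than necessary, which could blur differences among tight-binding compounds, and you couldn't assume that the ranking applied to unimpaired USP54. Triplicates would fix neither problem.

Please budget for new chains first. Give the proximal ubiquitin a single C-terminal cysteine, and couple it to 1.1 equivalents of TAMRA–maleimide for one hour in PBS with 1 mM TCEP. After a 5 mM DTT quench, remove the dye by dialysis and size exclusion. Meanwhile, find the enzyme concentration that gives your target conversion on unlabeled chains, starting near 300 nM. At that concentration, with 1% DMSO in both reactions, verify by Coomassie that the TAMRA chains keep up with unlabeled ones. Then repeat the vehicle control on several days, and choose the replicate number from the scatter of the TAMRA assay.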